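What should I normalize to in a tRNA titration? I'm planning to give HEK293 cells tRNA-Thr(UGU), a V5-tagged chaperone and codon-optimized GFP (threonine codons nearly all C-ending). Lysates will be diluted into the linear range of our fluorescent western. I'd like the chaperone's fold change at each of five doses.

Most people would warn about saturated bands, but your dilutions cover that. Think instead about whether your reference has behavior of its own, because dividing imports it into the result. MRI estimates of liver iron can become less precise when divided by muscle signal, possibly because muscle contributes its own noise.

Your obvious reference, GFP, would contribute bias. It depends on translation just as the chaperone does, and any increase in it gets divided out of your effect. You could wrongly decide that the tRNA does little.

Don't be reassured by those codons. This tRNA raises optimized GFP in HEK293 cells anyway, for reasons that aren't settled. Use total protein as the loading signal, calculate chaperone over loading, and set the zero dose to one. Plot GFP separately in the same way, including a titration without chaperone. Then average independent transfections, since a loading stain can't correct for delivery.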